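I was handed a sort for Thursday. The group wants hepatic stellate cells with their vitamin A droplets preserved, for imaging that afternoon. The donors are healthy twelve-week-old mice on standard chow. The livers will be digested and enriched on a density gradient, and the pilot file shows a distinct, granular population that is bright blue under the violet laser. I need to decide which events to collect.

Most people would simply gate the blue, granular population. Is there any reason not to? That instinct misleads with hypertrophied, green-fluorescent stellate cells from fatty, fibrotic liver. There, the highest side-scatter events mostly come out opaque, without distinct droplets, so one caps scatter and takes the medium band. But these mice are healthy and chow-fed, so their stellate cells are quiescent, with droplets that fluoresce only blue. The usual gate is right. I will exclude debris and doublets, sort on blue fluorescence under 405 nm excitation, and look over the collected cells as usual.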